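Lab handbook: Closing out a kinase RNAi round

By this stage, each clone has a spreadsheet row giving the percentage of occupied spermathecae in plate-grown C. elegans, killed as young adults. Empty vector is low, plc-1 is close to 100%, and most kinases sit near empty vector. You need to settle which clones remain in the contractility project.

Most people would first cut every control-like clone. However, crawling may push embryos through a weak spermatheca, concealing a severe defect. That explanation is untested, and nobody knows how often genes are missed.

1. Promote clones with raised occupancy, because they already show a phenotype.
2. Film early ovulations in immobilized worms for the rest, because most transits may then fail.
3. Mount controls identically and confirm that they almost always finish, because mounting can cause failures.
4. Retire only clones that pass both assays. Mark unfilmed ones unresolved, because counts cannot clear them.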